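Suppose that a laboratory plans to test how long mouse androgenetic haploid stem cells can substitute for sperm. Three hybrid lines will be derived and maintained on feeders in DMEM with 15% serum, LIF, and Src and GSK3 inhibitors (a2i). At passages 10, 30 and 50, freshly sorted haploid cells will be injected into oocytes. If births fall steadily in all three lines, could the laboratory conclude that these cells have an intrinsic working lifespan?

An accumulation of diploid cells would not explain the fall, because donors are sorted for each session. The weakness is that age and exposure to the founding medium increase together. When a condition useful at the outset slowly damages a heritable state, the damage resembles ageing, and it recurs in every replicate grown that way.

The heritable state in this case is methylation at the paternal H19 and IG control regions. Serum with a2i supports good early passages, but methylation and birth rates later decline. The laboratory would thus underestimate the useful life of its cells, and might discard sound lines in future on passage number alone. Serum is the probable cause, though the successful alternative also changes the basal medium and supplements.

A fair test keeps a2i and LIF continuous while withdrawing serum early. Blastocysts are plated with 15% serum, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF, because outgrowths deprived of serum from the beginning cannot be propagated. After one or two passages, the lines enter serum-free N2B27 with the same three additives and feeders. The few lines followed under this regime remain competent to around passage 60. Both regions should be bisulfite-sequenced at each injection point before any decline is attributed to age.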